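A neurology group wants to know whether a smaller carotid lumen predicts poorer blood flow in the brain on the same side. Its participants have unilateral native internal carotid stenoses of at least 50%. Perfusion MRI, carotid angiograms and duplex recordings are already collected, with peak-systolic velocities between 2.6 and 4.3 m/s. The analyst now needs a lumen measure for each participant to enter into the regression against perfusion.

The regression inherits whatever shapes its predictor. Jets quicken as area shrinks but also, despite viscous resistance, as lesions lengthen beyond about 7 mm. Using velocity alone would confuse length with tightness.

Empirically, peak-systolic velocity V follows 0.31 × L/A + 2.02, so area is approximately 0.31 × L/(V − 2.02) mm². Measure L across the entire narrowing, in millimetres, on its longest diastolic projection. Then regress perfusion on estimated area, flagging lesions below 7 mm.

This relation has not held everywhere, so first confirm with densitometric areas that its errors do not trend with length.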